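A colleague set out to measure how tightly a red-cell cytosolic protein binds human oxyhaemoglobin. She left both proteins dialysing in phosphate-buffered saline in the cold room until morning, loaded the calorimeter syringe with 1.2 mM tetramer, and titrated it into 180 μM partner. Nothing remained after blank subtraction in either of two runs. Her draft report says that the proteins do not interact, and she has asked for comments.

The conclusion is premature, because both runs used millimolar oxyhaemoglobin that had stood overnight without reductant. Even when cold, such samples can stop binding, probably through oxidative damage. She should dialyse fresh proteins with fresh 1 mM β-mercaptoethanol and repeat the titration and blank, as treating the old samples may not rescue them. Alternatively, she can promptly inject 600–800 μM partner into 20–40 μM freshly gel-filtered haemoglobin. Evidence for this effect is limited, so she should also test a known binder. Binding to the new haemoglobin alone would implicate her original handling.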